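Dear colleague,

A Rorc lineage reporter is supposed to help immunologists count innate lymphoid cells. Unfortunately, the much commoner T cells light up as well, and enough can slip past the usual exclusion stains to outnumber the intended cells.

Neuroscientists have a related difficulty with G42 mice, which flag fast-spiking neurons in one part of the cortex and slow, adapting ones in another. Neither label guarantees the identity that people associate with it, which brings me to your project.

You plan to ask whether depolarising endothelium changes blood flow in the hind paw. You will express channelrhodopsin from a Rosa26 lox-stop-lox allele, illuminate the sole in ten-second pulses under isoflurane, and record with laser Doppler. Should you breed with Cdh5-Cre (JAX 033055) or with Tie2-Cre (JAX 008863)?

Your light will act on whichever cells the driver selects, just as the cytometer counts whichever cells glow. Your equivalent of the T cells is sensory neurons. That Cdh5 strain recombines in nearly all of them in dorsal root and nodose ganglia, probably because its promoter switches on briefly before birth. Sympathetic stellate neurons are unaffected. Sensory endings in the paw would probably carry the channel, and since they release vasodilators, you could mistake their response for an endothelial one.

Use Tie2-Cre, which spares dorsal root neurons, though it also reaches blood cells. Before recording, stain lumbar ganglia from several untreated adults for NeuN and CD31, and confirm that the channel's tag is present in vessels and absent from neurons.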